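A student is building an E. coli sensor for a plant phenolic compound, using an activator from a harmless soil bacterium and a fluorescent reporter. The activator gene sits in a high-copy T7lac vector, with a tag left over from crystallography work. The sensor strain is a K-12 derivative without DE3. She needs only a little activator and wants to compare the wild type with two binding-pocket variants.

**Question 1. What is wrong with concluding straight away that she needs a new vector?**

That assumes a host without T7 polymerase gives either nothing or a constant trickle. A high-copy T7lac plasmid can supply useful amounts of a regulator there, and IPTG can adjust the amount. Checking first may save about a week.

**Question 2. How should she find her working conditions?**

She transforms the present plasmids and tests 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM for poorly expressed variants. She immunoblots cultures harvested at one density, corrects for total protein, and selects doses that make the three proteins equally abundant. Fluorescence is then read alongside empty vector at every selected dose, since uninduced cells cannot be assumed to lack activator.

**Question 3. When should she change vectors after all?**

The supporting evidence is slim, so her own blot decides. Missing or unresponsive protein calls for a promoter the host recognizes. A sensor that needs activator expression fully off calls for a tightly regulated low-copy or chromosomal construct.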